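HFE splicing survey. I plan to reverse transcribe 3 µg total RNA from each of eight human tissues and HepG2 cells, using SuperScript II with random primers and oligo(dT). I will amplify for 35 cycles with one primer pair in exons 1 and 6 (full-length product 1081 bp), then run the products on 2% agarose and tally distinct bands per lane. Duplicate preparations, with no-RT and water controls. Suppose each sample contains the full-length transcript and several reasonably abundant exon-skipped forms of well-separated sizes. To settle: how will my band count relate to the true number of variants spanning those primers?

The band count will probably overestimate the number of variants. The full-length and exon-skipped products should each appear, but some additional bands are likely to be heteroduplexes.

All of these products share their ends and much of their internal sequence. With several reasonably abundant templates, 35 cycles will probably take the reaction into plateau, where product strands increasingly reanneal with each other before they can be copied. A full-length strand can then pair with an exon-skipped strand, leaving the unmatched exon as a single-stranded loop. These hybrids survive on native 2% agarose and migrate anomalously, often between or above their parent bands. Four true variants offer six possible pairings, although some hybrids will be faint or comigrate.

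Well-separated product sizes do not prevent this. Duplicate preparations will reproduce the hybrids, and the no-RT and water controls will remain blank, so neither exposes the problem. Lanes may also differ in band number simply because some reactions reached plateau earlier.

I will therefore use fewer cycles, or dilute the product about tenfold into fresh PCR mix for roughly three reconditioning cycles, and see which bands fade. A denaturing alkaline gel will separate the strands by their true lengths. I will then clone and sequence the remaining bands, since an excised heteroduplex yields its two parent sequences and no new junction. Only distinct, sequence-confirmed splice forms will go into the tally.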